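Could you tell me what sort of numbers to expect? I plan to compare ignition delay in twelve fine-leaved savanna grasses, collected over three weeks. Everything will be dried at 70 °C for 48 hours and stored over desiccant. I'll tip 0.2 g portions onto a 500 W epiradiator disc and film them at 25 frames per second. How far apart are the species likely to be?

Collection weather is the usual worry, but your drying removes the moisture differences it would cause. I'm more concerned about how hard you drive the samples relative to how finely you can time them. A waiting time distinguishes things only if there is a wait, and intense forcing can shorten it until it is lost in the act of loading.

Thin, dry blades against a hot surface reach ignition almost at once. Expect values near zero for all twelve, with scatter that mostly reflects how you tipped them. You would probably find no species effect, even if a substantial one exists.

Direct contact with a 500 W disc can ignite fine grass instantly, so you need gentler heating to have anything to compare. Support the leaves, cut to 2 cm, on 2-mm wire mesh about 1 cm above the disc. A thermocouple at the empty mesh should read 370–400 °C. That arrangement gives delays of roughly 1–4 s, which your camera can handle, though the longer times come from moist leaves, so expect your dried species to lie closer together near the short end. The evidence for these settings is limited, so try your finest and coarsest species first. Raise the mesh if flames are immediate, lower it if leaves only smoulder, and then leave it fixed.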